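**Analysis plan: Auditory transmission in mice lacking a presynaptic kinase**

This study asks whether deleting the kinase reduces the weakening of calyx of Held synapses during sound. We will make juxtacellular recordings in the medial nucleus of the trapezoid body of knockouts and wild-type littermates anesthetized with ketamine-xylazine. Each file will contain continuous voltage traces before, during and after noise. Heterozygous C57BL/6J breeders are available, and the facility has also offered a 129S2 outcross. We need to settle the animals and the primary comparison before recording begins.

**Animals.** We will retain the pure C57BL/6J background, record at 30–60 days, and screen hearing by auditory brainstem response. Hybrids with 129S2 have roughly double the spontaneous firing and show little sound-evoked depression, leaving almost nothing for a knockout to reduce.

**Rationale.** Depletion predicts an evoked-to-baseline strength ratio of approximately (1 + fτS)/(1 + fτE). S and E are the spontaneous and evoked rates, f is fractional depletion per spike, and τ is the recovery time constant. As S rises, the ratio approaches one in either genotype. Pooling busy and quiet cells could therefore shrink a real difference by something like half.

**Sample size.** Power will be calculated for cells with S below 20 Hz, assuming that these make up a third to a half of recordings.

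**Acquisition.** We will measure S in every cell. Each 4 s sweep will contain a 400 ms broadband burst at 80 dB SPL, expected to sustain about 150 Hz, and a second burst 40–1280 ms later.

**Outcome.** Strength is defined as the extracellular EPSP's maximum rate of rise, because its peak merges with the spike. The outcome is mean strength over the first burst's final 50 ms divided by pre-sound strength. Recovery will be fitted against the gap between bursts.

**Comparisons.** We will plot the outcome against S for all cells. The primary genotype test will use cells below 20 Hz, with mouse as a random effect. Faster cells will be reported separately. We will also compare S and E between genotypes, since higher S alone could make knockouts appear less prone to depression.

**Early check and limits.** Quiet wild-type cells should settle near 60% of baseline, and wild-type recovery should have a time constant around 200 ms. We will verify both in the first litters, because support for the strain choice is limited and tonic depression remains an inference.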